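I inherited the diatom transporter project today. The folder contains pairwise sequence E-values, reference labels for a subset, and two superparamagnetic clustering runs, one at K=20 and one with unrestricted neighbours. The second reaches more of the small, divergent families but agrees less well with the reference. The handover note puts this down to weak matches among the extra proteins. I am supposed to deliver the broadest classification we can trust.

I should widen K gradually and lock in assignments as I go, after checking where the existing errors sit. Unrestricted neighbours also add links around well-resolved families. Those families may have suffered most of the damage, with the extra proteins mostly fine. In that case, trimming weak additions would achieve little.

Support for that pattern is narrow, so I'll measure it here. The net error increase must equal the change among proteins clustered both times, plus errors in those gained, minus the old errors in those lost.

For the rebuild, I'll scan temperature at K=2 and keep the leaves, meaning clusters that melt without yielding two or more subclusters of three or more members. I'll lock each leaf and carry forward only its member with the lowest summed distance to the others. These representatives join the unassigned proteins at K=6, and I'll repeat the cycle at 20, 64 and all neighbours. Representatives keep their first assignment for scoring.

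Locking also keeps early mistakes. I'll compare each round's coverage and error with the fixed-K runs and stop once I can't trust the additions.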